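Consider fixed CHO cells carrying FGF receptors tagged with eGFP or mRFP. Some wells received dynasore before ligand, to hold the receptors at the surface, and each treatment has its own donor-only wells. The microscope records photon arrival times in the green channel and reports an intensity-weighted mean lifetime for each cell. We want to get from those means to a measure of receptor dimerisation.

Suppose a cell contributes C photons with mean delay τcell. Dynasore contributes another B with mean delay τdrug, because it fluoresces broadly and can pervade the mountant despite fixation, permeabilisation, borohydride and rinsing. Averaging gives

τobs ≈ (1 − f)τcell + fτdrug, where f = B/(B + C).

If drug light pulls 2 ns towards 0.7 ns, E = 1 − τDA/τD approaches 65% against a clean donor, with no dimers required.

Now use a treated reference. Its C differs through expression and quenching, so its f differs too. Even with equal f,

Eobs = (1 − f)(τD − τDA)/[(1 − f)τD + fτdrug],

where τDA and τD are the true lifetimes with and without acceptor. The contaminant does not cancel.

We therefore need f to be small, and existing evidence is too sparse to predict it. Measure B beforehand as treated minus vehicle counts in untransfected cells, and divide by total counts in treated expressing cells. Replace the drug unless f(1 − τdrug/τD) lies far below the expected efficiency.

Polarisation supplies an independent test. Transfer depolarises acceptor emission, whereas immobilised dye pushes anisotropy towards 0.4.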